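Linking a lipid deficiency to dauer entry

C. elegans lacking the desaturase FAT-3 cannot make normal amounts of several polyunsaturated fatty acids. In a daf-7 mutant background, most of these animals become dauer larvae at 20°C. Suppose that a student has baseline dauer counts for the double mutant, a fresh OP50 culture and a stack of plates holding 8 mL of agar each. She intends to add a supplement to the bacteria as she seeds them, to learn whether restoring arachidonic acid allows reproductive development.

The choice that matters most is the chemical form of the supplement. Use methyl arachidonate. By this feeding route, the ester can reduce dauer formation at a dose where the free acid has no clear effect, so the free acid could lead the student to dismiss a relevant lipid. Greater membrane permeability is the presumed reason. The sodium salt yields the same species as the acid in buffer and may share its weakness.

1. Dissolve high-purity methyl arachidonate in ethanol at 31.9 mg/mL, which is 100 mM. Store it frozen under inert gas.
2. Calculate the addition as target concentration × agar volume ÷ stock concentration. For 50 µM in 8 mL, this is 4 µL. Using the lawn volume would give far too little.
3. Mix that amount into each plate's bacteria immediately before seeding. Prepare vehicle plates with 4 µL of ethanol.
4. Keep cholesterol at 13 µM throughout, because a large excess partly rescues on its own.
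5. Include plates with 90 nM Δ7-dafachronic acid to confirm that the arrest can be rescued.
6. Place 80–100 eggs or L1 larvae on each plate and incubate for 72 hours at 20°C.
7. Divide dauers by total animals and compare with vehicle. Rescue need not be complete.
8. Before accepting a negative, analyse washed worms by LC-MS/MS for arachidonate or its products, 2-arachidonoylglycerol and anandamide.

Because the worms convert the supplement into such products, rescue does not establish that arachidonate itself is the active molecule.

Support for preferring methyl arachidonate is limited to one dose and genetic background. Adding plates with 50 µM free acid tests the preference in your own hands. Growing bacteria on agar cast with fatty acid salts and detergent is a separate, established technique to which this caution does not extend.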